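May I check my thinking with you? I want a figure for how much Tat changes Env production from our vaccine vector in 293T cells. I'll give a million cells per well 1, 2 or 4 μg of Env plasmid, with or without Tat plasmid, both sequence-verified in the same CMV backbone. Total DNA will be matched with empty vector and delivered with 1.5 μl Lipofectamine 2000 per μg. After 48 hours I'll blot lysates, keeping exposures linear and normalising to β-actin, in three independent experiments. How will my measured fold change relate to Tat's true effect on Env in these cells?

I start with what a normalised lysate blot assumes: the protein stays with the cells, the loading reference is stable, and delivery is comparable. Matched DNA, lipid and CMV backbone take care of delivery and promoter competition reasonably well. Untransfected cells contribute actin to both sides of the ratio, and I see no reason to expect Tat to shift actin substantially.

Env fits the first assumption imperfectly, because gp120 can be shed and soluble constructs are secreted. If the same fraction leaves with and without Tat, though, that loss cancels. To distort a twofold effect seriously, Tat would have to change the retained fraction by a comparable amount, which seems unlikely. Processing could begin to saturate at the highest dose, but the three doses should reveal that.

I also wonder whether the Tat plasmid might make no protein, giving a false ratio of one. That would require a sequence-verified CMV construct to fail in cells that express such constructs very well. Plasmids mixed before complexing also largely enter the same cells. A Tat blot would be reassuring after a null result, but failure is improbable.

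I expect the measured fold change to approximate Tat's true effect, within ordinary blotting error and without a substantial bias in either direction. I would report the ratio of actin-normalised Env with Tat to that without at each dose, describing it as cell-associated Env from this CMV vector at 48 hours.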